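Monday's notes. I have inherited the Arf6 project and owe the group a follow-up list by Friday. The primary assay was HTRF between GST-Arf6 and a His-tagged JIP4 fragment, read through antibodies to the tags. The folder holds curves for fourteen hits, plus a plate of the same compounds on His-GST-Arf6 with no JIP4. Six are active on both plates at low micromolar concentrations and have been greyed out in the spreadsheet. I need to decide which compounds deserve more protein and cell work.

I should restore the six provisionally and run a tag-only control before rejecting anything. The existing control still contains Arf6, so filtering on it could remove the very binders we want. Matching potencies do not count against them, since one binding event could drive both curves. Nor can I argue from tag spacing within one molecule. GST dimerises, so some signal may pass between molecules whose association a ligand could change. That explanation is plausible but unproven.

1. I will titrate His-GST-Arf6 to match the primary signal, then use plain His-GST at that same concentration, with identical antibodies and buffer, to keep dimerisation comparable.

2. I will run dose responses for all fourteen in all three assays. The ratio is R = 10,000 × emission at 665 nm / emission at 620 nm, and percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). I will also inspect the donor channel for optical interference.

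3. The decisive step is reading the controls together. Anything inhibiting His-GST near its primary potency goes. Anything flat in both stays, with its site unknown. Anything inhibiting His-GST-Arf6 while sparing His-GST stays as a candidate Arf6 binder.

4. I will measure binding to GST-free Arf6 by thermophoresis or SPR, including the compounds flat in both controls for comparison. Affinity may be considerably weaker than the EC50s suggest, so I need a generous concentration range within solubility limits.

5. I will check disruption of the native complex by co-immunoprecipitation, normalised to recovered bait, and then test Arf6 activity in cells.

On Friday I must explain that little evidence supports this pattern and its predictive value is unknown. Aggregated or denatured Arf6 could give the same curves, which is why the last two steps matter. If the His-GST plate is not finished by then, all six stay on the list as pending.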